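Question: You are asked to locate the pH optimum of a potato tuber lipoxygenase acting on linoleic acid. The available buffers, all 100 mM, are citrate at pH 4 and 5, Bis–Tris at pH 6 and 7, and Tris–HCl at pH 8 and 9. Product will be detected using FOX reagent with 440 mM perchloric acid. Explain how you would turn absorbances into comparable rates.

Model answer: Iron binding by phosphate is a familiar hazard, but none of these buffers contains phosphate.

However, the condition under study also enters the measuring reaction. Where it affects sensitivity, a common conversion factor yields a profile of the enzyme and the assay combined. Here that would favour the higher pH within each buffer and introduce steps between buffers, possibly creating a false optimum.

For reasons still unknown, the FOX response varies with buffer and pH despite the excess acid, by up to about twofold for cumene hydroperoxide. I would therefore prepare six standard curves, each with a blank, in the reaction buffer batches at 100 mM, preferably using linoleic hydroperoxide. I would mix 30 µL of each standard, sample and no-enzyme control with 150 µL of fresh reagent and read at 570 nm after 15 minutes. Concentration is sample absorbance minus control absorbance, divided by the linear slope for that buffer and pH. Only these concentrations would be used to calculate rates.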